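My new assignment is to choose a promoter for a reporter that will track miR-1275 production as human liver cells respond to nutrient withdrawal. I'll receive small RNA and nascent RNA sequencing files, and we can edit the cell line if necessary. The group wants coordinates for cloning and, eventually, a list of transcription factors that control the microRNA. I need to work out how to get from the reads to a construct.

Ordinarily I'd discard rRNA reads, align to hg38 and take the promoter serving the annotated gene. The flaw is that this picks the source before testing it. Although miR-1275 and miR-4466 are annotated on chromosome 6, both also match transcribed ribosomal DNA. Most of that DNA is missing from hg38, and my filter could throw away its reads. Every transcription factor on my list would depend on an assumption I hadn't examined.

I can't assume the repeats are responsible either. Their signal could reflect pausing or short-lived debris, and in MCF-7 the miR-1275 RT-qPCR signal is lost when the annotated gene is deleted. With results varying among labs, I need an answer for our liver line.

First I'll search the complete hs1 assembly with the mature sequence. Then I'll return to the raw files and align to both the repeats and chromosome 6, with no rRNA filter and with multimappers retained. In the nascent data I'll look for transcript ends that line up with the microRNA. I'll assign a read to one locus only when it reaches beyond the shared sequence. This way of finding candidates hasn't been benchmarked against others, and even a large excess of ribosomal reads wouldn't establish mature production.

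The decision therefore rests on a deletion. I'll request at least two clones with every annotated copy removed, confirmed by sequencing. We'll run RT-qPCR for mature miR-1275 on those and the parental line, both fed and starved, with a spike-in and a target-free blank. I need the parental signal comfortably above that blank.

If much remains, I'll ask for small RNA sequencing down to 16 nucleotides, since longer fragments can register in the PCR. Leftover signal won't tell me its origin, so cloning would wait while we test the other candidates. If the clones drop to the blank, I'll treat chromosome 6 as our main source and design the reporter from that locus.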